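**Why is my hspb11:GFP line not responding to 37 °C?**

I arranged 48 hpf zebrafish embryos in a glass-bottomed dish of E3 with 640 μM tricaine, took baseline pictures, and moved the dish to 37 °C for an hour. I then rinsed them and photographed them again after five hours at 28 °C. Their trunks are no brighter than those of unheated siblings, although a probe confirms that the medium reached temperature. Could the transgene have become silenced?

**Best answer**

Suspect the tricaine before the transgene. Mild heat appears to switch this reporter on by making muscle hyperactive, so anesthesia during that single hour can erase the response. Rinsing afterward comes too late.

Split a clutch into four groups of 20–30: heated and unheated, each with and without tricaine. Give the heated groups an hour at 37 °C, and check that the drug-free embryos move more when warm. Wait 4–5 hours, anesthetize everything for photography, and measure trunks in the same orientation.

Within each anesthetic condition, divide mean heated fluorescence by mean unheated fluorescence. A ratio above one without tricaine and near one with it means that your line works and your first result was a false negative. From then on, save the anesthetic for the final pictures.

The evidence for this explanation is limited to one line, one anesthetic and one heating regimen, and it leaves room for Hsf1 or other effects of tricaine. If you need to establish the mechanism, repeat the comparison with an unrelated means of paralysis.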